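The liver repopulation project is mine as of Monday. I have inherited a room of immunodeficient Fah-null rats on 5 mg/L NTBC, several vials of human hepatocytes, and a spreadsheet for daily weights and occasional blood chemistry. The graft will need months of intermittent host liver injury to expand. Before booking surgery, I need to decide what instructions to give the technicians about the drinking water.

My instinct is to let the scales decide, but a rat's liver can be failing while its weight holds. Merely reducing NTBC won't make open-ended injury safe either. I'll issue dated bottle changes, starting seven days before surgery: a week at 0.2 mg/L, four days at 5 mg/L, and repeat. Two extra low-dose days per cycle could kill about half. Sick or thinning animals get rescued early, and nobody gets an extension. Since these timings have little evidence behind them, I'll first calibrate against survival, transaminases and fibrosis in ungrafted rats.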